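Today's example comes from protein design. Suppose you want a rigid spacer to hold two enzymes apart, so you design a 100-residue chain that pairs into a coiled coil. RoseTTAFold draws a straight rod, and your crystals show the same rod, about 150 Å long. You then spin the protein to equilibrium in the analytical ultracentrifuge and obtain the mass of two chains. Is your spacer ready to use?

You cannot tell yet. Fold each chain into a hairpin, pack the two together, and the centrifuge reports exactly the same mass. Those packings can be so close in energy that software and crystal both pick one that solution does not favour. So measure shape, using small-angle X-ray scattering coupled to size exclusion. Read the length from the distance distribution, and get the cross-sectional radius from the slope of ln[qI(q)] against q², which equals −Rc²/2. Your rod should give roughly 150 Å and 8–9 Å. Half that length with 10–14 Å suggests a folded-back, four-helix dimer.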